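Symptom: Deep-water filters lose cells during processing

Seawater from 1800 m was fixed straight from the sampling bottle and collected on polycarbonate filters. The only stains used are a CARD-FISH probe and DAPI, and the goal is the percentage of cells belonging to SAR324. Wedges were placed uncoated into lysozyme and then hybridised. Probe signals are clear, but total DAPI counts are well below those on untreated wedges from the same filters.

Cells are most likely detaching during permeabilisation and washing. Start again with fresh wedges and embed them first, as is usual for CARD-FISH.

1. Dip the wedges in lukewarm 0.1% low-melting agarose and dry them.
2. Permeabilise, hybridise and amplify according to the normal protocol.
3. Counterstain with DAPI and count on the membrane, including a negative-control probe.
4. Compare total counts with untreated wedges. If losses persist, check the coating and shorten the enzyme treatment.

Early embedding does cause trouble when slow-growing cells have been fed a clickable amino acid to measure protein synthesis. Agarose present during the dye reaction raises background and obscures faint cells. Those filters should be clicked bare with picolyl azide, embedded afterwards and, if signals are weak, transferred to gelatine.

These samples were fixed directly and receive only a probe and DAPI, so there is no click reaction to protect. Their depth alone is no reason to delay embedding, and the clear probe signals make transfer unnecessary. Once totals agree, report probe-positive cells as a percentage of DAPI-stained cells.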